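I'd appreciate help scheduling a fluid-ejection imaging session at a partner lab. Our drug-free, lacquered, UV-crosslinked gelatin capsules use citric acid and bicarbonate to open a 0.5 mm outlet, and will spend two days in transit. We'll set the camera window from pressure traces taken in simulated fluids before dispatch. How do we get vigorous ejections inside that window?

Steady timing requires dried acid, but drying alone costs over half your burst pressure, so add protection.

Vacuum-dry the acid for three nights at 55 °C, then desiccate it for a week. Replace the powder-side lacquer with Tecoflex (six coats at 2.2% w/w, three at 7.5%). Give body and outlet three coats of 7% w/w Eudragit L100-55. Assemble and foil-pouch at 15–19% humidity, shipping at room temperature without desiccant.

Eudragit plus 30 minutes in simulated gastric fluid before intestinal fluid doubles or triples pressure, and Tecoflex adds more. Use that sequence at both sites, and film within three days of assembly.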